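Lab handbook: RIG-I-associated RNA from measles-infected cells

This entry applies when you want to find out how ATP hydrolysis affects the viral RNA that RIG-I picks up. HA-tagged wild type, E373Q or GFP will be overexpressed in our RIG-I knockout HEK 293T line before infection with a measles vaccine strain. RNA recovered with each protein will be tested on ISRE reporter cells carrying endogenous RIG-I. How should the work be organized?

1. Measure measles RNA directly by RT-qPCR in both input and pulldown, dividing pulldown values by recovered protein. Neither yield nor reporter signal can substitute for this. E373Q gives about triple the RNA of wild type, yet that RNA fails to induce the reporter.
2. Compare inputs first. The mutant signals constitutively and could restrain infection, which a low input would suggest. If inputs match and its pulldown is low, capture is reduced. That fits the probable explanation, competition from host RNA. Equal capture leaves dilution, inhibition or non-stimulatory viral RNA.
3. Assay 250 ng of each RNA on 2.5×10^5 reporter cells per well in 24-well format, reading at 24 hours. Expect clear induction from wild type and roughly the GFP level from E373Q, so don't discard a preparation for that result.
4. Dilute wild-type RNA stepwise, topping up to 250 ng with uninfected-cell RNA. Activity that survives dilution by the yield ratio shows that extra bulk alone cannot explain the inactive mutant sample.
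5. Add wells containing both pulldown RNAs, since these reveal any inhibition of the reporter.
6. Use the wild-type preparation for any later work requiring stimulatory RNA.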